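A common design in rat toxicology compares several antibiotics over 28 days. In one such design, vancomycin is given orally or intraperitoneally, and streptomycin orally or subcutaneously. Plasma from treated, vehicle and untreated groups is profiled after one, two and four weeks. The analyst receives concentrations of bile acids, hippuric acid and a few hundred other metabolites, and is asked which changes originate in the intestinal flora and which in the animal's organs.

Plasma metabolites that depend on bacteria can fall even when a poorly absorbed antibiotic is injected. Repeated intraperitoneal vancomycin can reduce secondary bile acids despite its mainly renal elimination. Subtracting that response from the oral one may therefore conceal microbial effects.

Expect reduced hippuric acid in all four arms, by up to roughly fivefold with oral dosing. It discriminates poorly, and both drugs can injure kidneys, so examine renal markers. Elevated taurine-conjugated primary bile acids are more selective for gut exposure, but may be missing after injected vancomycin.

For each metabolite, take log10(value / same-day untreated median) and fit fixed treatment and day effects with a random rat effect. Contrast arms with their own vehicles, and apply Ward clustering to the t-values of responsive metabolites. Reject an injected arm as a systemic baseline if it joins the oral arms and repeatedly loses several secondary bile acids.

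A separate profile for subcutaneous streptomycin would not validate that route, since drug and route are confounded. Evidence for intestinal delivery of injected vancomycin is indirect, so measure fecal drug and microbiota in every arm.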